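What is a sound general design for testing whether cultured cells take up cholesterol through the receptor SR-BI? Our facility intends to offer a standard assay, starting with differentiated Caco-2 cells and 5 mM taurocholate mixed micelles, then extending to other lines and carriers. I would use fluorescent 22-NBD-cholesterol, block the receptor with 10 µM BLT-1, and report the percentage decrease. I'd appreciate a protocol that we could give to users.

Build the assay around a tracer that responds to the inhibitor. For your starting conditions, that is the pyrene probe 21-methylpyrenyl-cholesterol. BLT-1 blocks more than half of its uptake in micelle-fed Caco-2 cells while leaving NBD uptake where it was. Replication cannot recover the missing effect, and users should never exclude SR-BI just because NBD holds steady.

Whenever the cells, carrier, inhibitor or label position change, require this pilot.

1. Supply NBD and pyrene in separate wells at 5 µM, each with inhibitor or vehicle. Radiolabelled cholesterol is an acceptable substitute for pyrene.

2. Rinse with buffer containing 2 mM taurocholate, then dissolve the cells in 0.5% SDS. Measure against standards made in lysate, with excitation/emission at 330/400 nm for pyrene and 470/530 nm for NBD.

3. When only the comparison tracer decreases, use its effect and variance to set the replicate number. Since the drug might be acting on something else, confirm that SR-BI knockdown weakens the inhibition.

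4. When NBD decreases, assess viability and repeat without SR-BI. NBD may serve if the decrease depends on the receptor. Otherwise, look for another cause.

5. When neither decreases, examine inhibitor activity, receptor expression and the carrier. In PC-3 prostate cancer cells, for example, BLT-1 roughly halves pyrene uptake from high-density lipoprotein but does not alter uptake from low-density lipoprotein.

Tell users that experience with NBD differs among laboratories. Its uptake can be lowered by SR-BI deletion in mouse macrophages, and in Caco-2 by about 50–100 µM ezetimibe, which inhibits the transporter NPC1L1. Anyone wanting it as a passive control should first challenge it in their own cells with ezetimibe and knockdown of SR-BI or NPC1L1.

Launch the Caco-2 service with pyrene, and add other systems as each passes its pilot.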